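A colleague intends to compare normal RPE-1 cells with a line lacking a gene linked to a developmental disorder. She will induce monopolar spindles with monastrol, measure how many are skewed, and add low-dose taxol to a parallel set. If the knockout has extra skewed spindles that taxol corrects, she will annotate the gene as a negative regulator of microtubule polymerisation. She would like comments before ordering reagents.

The experiment is a sound test of involvement, but the annotation goes further than it allows. A positive regulator can give the same picture, as DRG1 does when depleted from HeLa cells. Whether that extends to RPE-1 is not established, and laboratories report differing results, so she should add an EB3 reporter to her order. Comparing comets in knockout and parental mitotic cells will show whether plus ends really grow faster. If they do, that describes the knockout cells and still leaves the protein's activity to be determined.

She should also order tubulin and prepare the protein. Promotion shows up as filaments under conditions where buffer and BSA yield none, whereas inhibition needs a tubulin concentration at which those controls assemble. Pelleting chilled microtubules made with and without protein will test stabilisation. In cells, she should measure spindle volume at the end of an hour on ice and during rewarming.

I recommend approving the experiment with the annotation "involved in spindle microtubule dynamics", reserving "negative" or "positive" for concordant biochemical and cellular evidence.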